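A 100-base PCR target covers little of a papillomavirus's roughly 8,000-base genome. When the viral circle opens and joins a human chromosome, that target loses signal only if the damage falls within it. Integration elsewhere is scored as none. Any test that inspects only some possibilities will undercount in this way.

**Worked case**

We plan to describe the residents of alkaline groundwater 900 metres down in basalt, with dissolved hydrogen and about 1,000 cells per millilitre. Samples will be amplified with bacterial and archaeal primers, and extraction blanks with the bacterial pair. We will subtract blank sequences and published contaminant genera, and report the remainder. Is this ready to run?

The safeguards cover less ground than the claim does, so faults outside them will register as no fault. Bacteria are the inspected stretch of genome, and archaea lie beyond it. A contaminating methanogen would pass both filters and be reported as a plausible hydrogen consumer.

The plan needs amending. Methanogens and other archaea can occur in extraction blanks, and neither bacteria-specific primers nor lists founded on bacterial surveys can clear them. Add field, drilling-water and no-template controls, amplify every control with both pairs, and sequence even invisible products. Compare exact variants before subtraction, checking whether any overlap reflects leakage from a rich neighbouring sample. Reserve "probable resident" for variants that recur in groundwater and are absent from controls.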